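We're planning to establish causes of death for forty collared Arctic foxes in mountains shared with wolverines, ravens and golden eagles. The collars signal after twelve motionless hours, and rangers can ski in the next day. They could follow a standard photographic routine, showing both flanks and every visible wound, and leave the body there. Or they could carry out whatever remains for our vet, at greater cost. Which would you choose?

Pay for the carrying. Photographs record exposed surfaces, and yours will be taken after a long delay. Exposed evidence is generally the first to be destroyed, so a late survey of the outside can miss what survives in a recess.

Birds can reduce a fox to skin and bone in four hours, well before your collar signals. The pictures may then show an unbroken skull and severed ribs, both of which an eagle can leave, and no killing wound. You would tend to undercount eagles and might blame wolverines.

The recess worth searching is the mouth, where an attacked fox may retain feathers, presumably after biting the bird. Have the rangers record whether the jaws are shut, and check inside before moving the head. They should photograph any feathers and pack them dry, separately from those on the snow. Your vet can then skin the upper neck and shoulders for talon punctures with hemorrhage, and inspect the ribs for tooth marks. If the wounds are gone, mouth feathers identified as eagle support a probable kill, provided that nothing implicates another predator.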